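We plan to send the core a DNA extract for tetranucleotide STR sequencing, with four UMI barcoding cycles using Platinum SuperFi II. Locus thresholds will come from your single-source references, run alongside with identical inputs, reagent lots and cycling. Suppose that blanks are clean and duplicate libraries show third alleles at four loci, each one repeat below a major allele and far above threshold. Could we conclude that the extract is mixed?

Contamination during library preparation is the obvious objection, but clean blanks and agreeing duplicates would argue against it. The extra alleles do sit where a copying artefact would fall, and early artefacts can survive consensus, so everything rests on whether the background estimate applies.

It can fail when borrowed from different chemistry. SuperFi II barcoding can give twice the stutter of Phusion Hot Start II, even after consensus, although both proofread and have DNA-binding domains. Through this unexplained gap, a Phusion threshold could turn stutter into a second person.

That requires a mismatch between references and sample, and yours share enzymes, lots and conditions. Whatever stutter SuperFi II produces is already counted in the thresholds. Apply them as they stand, and report that result as evidence of a mixed extract.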